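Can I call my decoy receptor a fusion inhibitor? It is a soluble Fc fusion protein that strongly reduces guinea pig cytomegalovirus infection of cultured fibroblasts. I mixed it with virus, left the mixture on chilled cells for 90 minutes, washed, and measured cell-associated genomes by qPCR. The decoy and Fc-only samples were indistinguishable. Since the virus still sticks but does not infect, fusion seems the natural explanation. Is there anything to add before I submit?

Cold binding of a virus that attaches in stages may mostly report initial tethering, missing the firmer receptor binding that occurs at 37°C. Your decoy could therefore spare the cold signal while substantially reducing attachment to warm cells.

Add a 37°C arm before naming the step. Preincubate virus with buffer, decoy or Fc control for two hours at 37°C, and split each mixture among cold binding, warm binding and infectivity. Give warm cells the virus for 20 minutes, replace it with medium containing the same treatment, and fix 100 minutes later. Count surface and internal particles together, without protease stripping.

Your qPCR should provide that total, but it cannot score penetration. For that, label capsid and envelope separately and count envelope-free capsids.

Calculate decoy-to-control ratios for particles per cell (A) and penetrated fraction (P). Low A suggests weakened stable attachment, while normal A with low P supports blocked penetration. Their product approximates relative capsid delivery.

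Nobody knows how general the cold-warm mismatch is, so test it in your system, with early samples to check for degradation.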